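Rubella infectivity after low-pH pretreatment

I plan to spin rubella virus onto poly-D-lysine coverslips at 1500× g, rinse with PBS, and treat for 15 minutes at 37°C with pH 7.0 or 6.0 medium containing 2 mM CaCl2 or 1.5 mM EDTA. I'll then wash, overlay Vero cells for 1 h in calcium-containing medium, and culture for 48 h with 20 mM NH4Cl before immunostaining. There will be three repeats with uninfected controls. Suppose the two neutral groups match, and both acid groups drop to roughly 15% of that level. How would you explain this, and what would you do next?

The comparison assumes that acid-treated and neutral coverslips retain similar amounts of virus, since detached particles would look like inactivated ones. The matching neutral groups argue against stripping by EDTA or calcium, but they do not test acid itself. To explain the result, however, a one-unit pH change would have to release about 85% of the particles. Poly-D-lysine remains fully positive at both pH values, attachment involves many contacts, and acid-exposed fusion proteins tend to make particles stickier. Loss on that scale is unlikely.

Carryover of acid or EDTA could also impair entry, because rubella fusion requires calcium. Washing and overlaying in calcium-containing medium should remove both effects, and the neutral EDTA group shows that prior chelation leaves no lasting defect. Ammonium chloride is added equally to all groups and limits infection to the initial round.

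The likeliest explanation is that pH 6.0 triggers E1 prematurely, causing irreversible refolding with no target membrane available and removing about 85% of infectivity. Equal losses with calcium and EDTA indicate that this inactivation does not require calcium. That is compatible with calcium being needed for fusion-loop insertion into a membrane, a step this pretreatment does not test.

The next experiments are to confirm equal retention by measuring viral RNA on parallel washed coverslips, follow E1 refolding by protease resistance, and test liposome association with and without calcium. Shorter acid exposures would reveal any rate difference hidden by the 15-minute endpoint.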